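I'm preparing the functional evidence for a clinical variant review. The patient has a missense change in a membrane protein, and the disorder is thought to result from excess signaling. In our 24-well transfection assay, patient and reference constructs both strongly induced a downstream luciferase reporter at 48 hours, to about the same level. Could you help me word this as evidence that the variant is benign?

Don't submit it as benign evidence yet. Overexpressed proteins, including indirect activators, can saturate a reporter response within a day, masking an approximately threefold excess. Retest with 100 ng each of construct and reporter, lysing around 9 hours after transfection begins. Express each signal relative to a simultaneous neutral control, then divide patient by reference, confirming equal protein by immunoblot. That timing is provisional, so check that both responses are above baseline and still climbing. Alternatively, titrate upward twofold from 6 ng at 24 hours, holding reporter and total DNA steady, and compare below the plateau.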